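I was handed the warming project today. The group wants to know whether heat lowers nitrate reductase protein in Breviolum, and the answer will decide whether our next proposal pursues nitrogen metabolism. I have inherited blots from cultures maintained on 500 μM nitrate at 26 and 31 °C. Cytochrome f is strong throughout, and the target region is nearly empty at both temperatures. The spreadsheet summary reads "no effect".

I cannot measure a decrease from a control that is already at the detection limit. Steadily fed Breviolum often looks like this, so I have no grounds to blame the blot, dismiss heat or say that assimilation has stopped.

First I need a dependable band at 26 °C. I will withhold nitrogen from three exponential cultures for four days, take baselines, and restore 500 μM nitrate at about 150 μmol photons/m²/s. Parallel portions will get 500 μM ammonium or no nitrogen. I will harvest at three and six hours and extract at once. Our strain may need different timing, so this is my pilot.

Once the rise repeats, I can split starved cultures between temperatures at resupply, which gives both the same starting point. I will compare background-corrected 110 kDa signals divided by cytochrome f, checking that heat leaves that reference stable. Purified plant enzyme and an induced extract go on every gel.

That tests whether heat alters induced accumulation. If the proposal discusses assimilation, I also need activity or isotope measurements.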